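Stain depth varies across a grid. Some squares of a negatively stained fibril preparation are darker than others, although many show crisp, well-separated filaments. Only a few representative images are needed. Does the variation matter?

No, that variation is normal and comes from uneven blotting and drying. With crisp, well-separated filaments in many squares, the grid is good enough.

Choose areas where the stain outlines the filaments evenly, avoiding very dark pools and patches so thin that the edges fade. Look over several squares first so that your images show the typical morphology, then take an overview and a few closer views, at roughly 10,000 and 40,000 times magnification. Focusing on a neighbouring patch helps to spare the area you want from beam damage.

If you later measure widths, use areas with similar stain depth, because it affects the apparent edges.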